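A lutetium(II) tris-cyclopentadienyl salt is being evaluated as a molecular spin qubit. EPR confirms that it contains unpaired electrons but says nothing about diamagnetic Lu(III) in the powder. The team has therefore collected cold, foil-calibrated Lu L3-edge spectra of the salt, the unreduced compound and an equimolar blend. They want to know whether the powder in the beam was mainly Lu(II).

Judge the powder by the second derivative of its edge, looking for the loss of a minimum that the unreduced compound shows about 2–3 eV below its white-line maximum.

The reasoning starts with lutetium's full 4f shell. The added electron enters a diffuse orbital with 5d character and lowers the peak by only about 2 eV, far short of the 7–8 eV produced by a 4f electron. The two oxidation states therefore overlap heavily, and position alone is a weak test.

Only the trivalent form, however, has a shoulder on the rise. Model it as a Gaussian of height h and width σ. Its central second derivative is −h/σ², so even a low bump can produce a visible minimum. Because h scales with Lu(III) content, that contribution halves in the blend and vanishes on full reduction.

Accordingly, normalize all three spectra and differentiate twice with matching grids and light, identical smoothing. If both references show the minimum and the salt lacks it at comparable noise, the salt was predominantly divalent. The detection limit is unknown, so any purity figure needs a series of blends.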